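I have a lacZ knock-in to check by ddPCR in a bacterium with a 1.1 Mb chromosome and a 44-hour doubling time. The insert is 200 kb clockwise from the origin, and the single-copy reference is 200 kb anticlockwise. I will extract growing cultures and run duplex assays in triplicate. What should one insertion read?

Widely separated loci in dividing cells invite an estimate based on somebody else's fork speed, and estimates like that inherit the donor species' behaviour. Here, fast forks would predict negligible bias, whereas an origin-proximal copy can actually read 1.3–1.7 against the terminus, probably because replication is slow.

For speed to matter, though, one locus must be copied earlier than the other. Mine are equally far from the origin, so the two forks should reach them at about the same time. The positional difference is zero, however long replication takes.

I therefore expect about 1. I will keep this reference, run the triplicates as planned, convert each channel's negative fraction to copies per droplet, and report insert divided by reference without correction.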